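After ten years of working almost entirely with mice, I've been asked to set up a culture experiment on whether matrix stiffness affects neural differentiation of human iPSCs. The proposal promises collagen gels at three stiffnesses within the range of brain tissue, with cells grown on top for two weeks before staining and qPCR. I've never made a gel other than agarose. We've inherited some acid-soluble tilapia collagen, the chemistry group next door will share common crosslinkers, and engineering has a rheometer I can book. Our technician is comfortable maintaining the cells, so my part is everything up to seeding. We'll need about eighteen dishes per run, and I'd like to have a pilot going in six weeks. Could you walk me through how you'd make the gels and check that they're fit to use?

I'd crosslink with EDC/NHS, since untreated tilapia collagen can melt at 37 °C.

1. On ice, mix sterile collagen in pH 3 HCl (3 mg/mL final) with fresh, filtered crosslinkers, keeping NaCl constant. Skip neutralization, which promotes cloudy fibrils. Start with 22, 50 and 100 mM EDC, with NHS at one tenth that, since higher ratios make stiffness less predictable. Gels are unstable around 10 mM, and stiffness levels off above 100 mM.
2. Aseptically cast 1 mm layers in aminosilanized glass-bottomed dishes, plus rheometer discs. Set overnight, humidified, at room temperature.
3. Wash six times in PBS over two days.
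4. Measure submerged discs at 37 °C, 1 Hz and 1% strain. Aim for storage moduli (G′) of roughly 150, 800 and 1,500 Pa, adjusting EDC for your lot, then collagen concentration if needed.
5. Coat with vitronectin or laminin, then check for comparable attachment and viability, and stable stiffness over fourteen days in medium.

Cast 24 per run for spares. If batches aren't reproducible by week four, buy soft polyacrylamide gels and collagen-coat them.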